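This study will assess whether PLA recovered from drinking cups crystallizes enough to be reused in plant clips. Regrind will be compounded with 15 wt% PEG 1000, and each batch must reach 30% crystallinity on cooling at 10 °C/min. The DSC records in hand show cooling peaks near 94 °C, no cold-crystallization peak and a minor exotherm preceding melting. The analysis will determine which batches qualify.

Crystal forms will be assigned per thermal step, with α for cooling and α′ for reheating growth. Neither thermal feature justifies α′ throughout, because PEG extends α formation below 100 °C and α′ arising gradually on reheating can explain the exotherm. That error could pass a 24% batch as 31%.

Excess specific heat over the liquid baseline will be integrated from the melt, normalized to actual PLA mass and divided by 45.7 + 0.74T − 0.0011T² J/g (T in °C). The cooling maximum will decide acceptance. Because the assignment is unverified for recycled PLA, cooled specimens will undergo diffraction first.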